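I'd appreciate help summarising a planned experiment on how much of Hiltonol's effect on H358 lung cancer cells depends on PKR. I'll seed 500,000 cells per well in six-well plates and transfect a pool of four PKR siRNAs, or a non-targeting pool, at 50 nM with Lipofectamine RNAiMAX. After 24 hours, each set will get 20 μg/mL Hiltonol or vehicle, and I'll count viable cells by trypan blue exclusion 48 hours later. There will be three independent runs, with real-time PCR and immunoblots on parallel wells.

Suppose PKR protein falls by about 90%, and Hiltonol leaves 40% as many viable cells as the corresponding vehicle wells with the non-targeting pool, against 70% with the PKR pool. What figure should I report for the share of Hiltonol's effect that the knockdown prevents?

If I follow one of these cells, it first takes up lipid and short double-stranded RNA, which could stress it whatever the sequence. But its counterpart with the non-targeting pool gets the same exposure, and each Hiltonol count is divided by its own transfected vehicle count, so a general growth penalty cancels. To mislead me, the PKR pool would have to alter Hiltonol sensitivity specifically through another route. That is possible, but pooling dilutes each sequence's off-target effects, and standard siRNAs are poor PKR activators, so I doubt it explains a 30-point rescue.

Over the next day, the cell loses PKR mRNA quickly and existing protein more slowly. It may therefore meet Hiltonol with some PKR left, and the interferon response then encourages it to make more. A large rebound would weaken the rescue, but a 90% protein reduction argues against that, provided the blots cover the treated wells. I would describe the result as the effect of knockdown, since complete PKR loss might protect more.

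By the final count, the cell has had two days to die, stall or divide, and trypan blue counting captures the net outcome. Hiltonol removes 60 percentage points of viable cell yield with the control pool and 30 with the PKR pool.

I would report that knockdown prevents about 50% of the Hiltonol-induced reduction in viable cell number at 48 hours, calculated as (60 − 30)/60, and give the 40% and 70% values alongside it.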